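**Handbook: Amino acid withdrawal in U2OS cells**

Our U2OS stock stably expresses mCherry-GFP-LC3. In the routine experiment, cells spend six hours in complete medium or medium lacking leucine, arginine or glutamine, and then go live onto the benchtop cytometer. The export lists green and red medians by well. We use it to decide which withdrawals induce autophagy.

A quick green/red ratio could miss real induction, because mCherry degradation can nearly match GFP quenching.

1. Treat cells expressing mCherry-GFP without LC3 identically, to capture nonspecific changes.
2. Divide each median by its same-plate complete-medium value, giving F, so that the lines are comparable.
3. Calculate 1 − F(LC3)/F(no LC3) for each colour, because green loss reports autolysosome formation and red loss reports degradation.
4. Check both colours over a starvation time course, because labs' findings vary and our stock may behave differently.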